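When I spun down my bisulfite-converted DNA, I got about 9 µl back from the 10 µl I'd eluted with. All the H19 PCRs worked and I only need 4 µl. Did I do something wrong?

No, getting 9 µl back from 10 µl is normal, because a little liquid always stays in the column. Your PCRs worked and you have more than twice what you need, so carry on. Freeze the spare 5 µl at -20 °C, or -80 °C for longer storage, and avoid repeated thawing, since converted DNA is fragile.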